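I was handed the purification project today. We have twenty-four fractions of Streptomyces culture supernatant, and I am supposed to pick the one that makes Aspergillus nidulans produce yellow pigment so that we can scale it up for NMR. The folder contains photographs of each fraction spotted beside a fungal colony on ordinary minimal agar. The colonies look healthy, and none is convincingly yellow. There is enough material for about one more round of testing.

My choice of fraction depends on an assay that can show a response, and I doubt this one can. Minimal agar still grows a dense mat, which barely colours, possibly because the inducer is divided among too many cells. Fractionation losses would lower the dose further. I could easily discard the active tube.

I need thin hyphae, so I will pour salts agar without added carbon or nitrogen and feed the fungus only from a 15 mm plug containing minimal agar with 1% glucose and 10 mm-scale access to the surrounding plate left unobstructed. Its nitrogen source will be 10 mM nitrate.

Before spending any fractions, I will test the live bacterium on its own M79 plug for about a week at 30°C. I will also try 10 µL of filtered seven-day supernatant on a small plate, expecting fainter colour. A fungus-only plate will check for starvation pigment. The density explanation is unproven, so these controls must work first.

Then I can test the fractions beside solvent blanks, and confirm orsellinic and lecanoric acid by LC-MS before scaling up.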